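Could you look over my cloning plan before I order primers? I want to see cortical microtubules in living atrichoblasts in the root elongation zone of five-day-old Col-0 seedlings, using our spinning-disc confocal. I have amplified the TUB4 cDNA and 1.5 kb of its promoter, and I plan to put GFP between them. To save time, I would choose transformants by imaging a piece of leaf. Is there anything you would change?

The detail that matters is that your target cells are in the root. Wild-type GFP-TUB4 would pass your leaf screen and then give mostly cytosolic fluorescence in atrichoblasts.

Add a pair of mutagenic primers to your order to convert Thr166 to alanine. Count from the initiator methionine of TUB4, ignoring GFP. This single change gives strong root labelling, and the rest of your construct can stay as planned.

Drop the leaf screen and examine elongating atrichoblasts in about ten independent lines, ideally with the unmutated fusion beside them. Select for well-defined filaments against dim cytoplasm. Count crossings along a line spanning the cell, divide by its length, and verify that the intensity peaks align with a second microtubule label.

No growth defects have been reported with the native promoter, but the evidence is qualitative, so compare root elongation, skewing and cell-file twisting with plain Col-0. Bring in an independent marker if you later measure dynamics or study NEK6 or tubulin phosphorylation.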